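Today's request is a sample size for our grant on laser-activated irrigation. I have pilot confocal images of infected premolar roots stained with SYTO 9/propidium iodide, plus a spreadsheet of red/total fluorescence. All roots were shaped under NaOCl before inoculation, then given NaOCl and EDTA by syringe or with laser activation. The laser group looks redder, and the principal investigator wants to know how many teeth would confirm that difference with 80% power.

The standard move is to feed the pilot difference and standard deviation into a power formula, but this difference may partly measure erosion. Dentin exposed to NaOCl, particularly with EDTA, can fluoresce red while free of bacteria, most brightly beside the canal. If activation increases that damage, I could be sizing a grant to detect stained matrix. The effect is not widely confirmed and has no standard correction, so I need a fresh pilot.

First, preparation must be free of NaOCl. We will shape under saline, sonically activate 17% EDTA just long enough to open tubules, and finish with ultrapure water.

Second, and crucially, uninfected roots must receive both full irrigation regimens, alongside untreated infected and uninfected roots. Matching the microscope settings, depths and levels will reveal each regimen's background.

Third, I need a high-magnification scoring rule that counts bacteria within tubules, ignores stained walls and matrix, and finds virtually no killing in uninfected roots. Failing that, I declare fluorescence confounded and base the grant on culture.

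Fourth, for each root third, I take the outlined dead zone minus the lumen, and measure green colonization similarly in infected controls. I also split sections into 16 equal sectors and find the share of evaluable ones with survivors inside the irrigated zone. I will present these together as exploratory outcomes.

Fifth, I fit treatment, level and sclerosis grade with a random tooth intercept, using logs for skewed areas and a beta-binomial model for sectors.

Only then can I approximate teeth per group as n = 16 × SD²/difference², for 80% power at two-sided 5% significance. I will use log area at one prespecified level and try a range of plausible differences.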